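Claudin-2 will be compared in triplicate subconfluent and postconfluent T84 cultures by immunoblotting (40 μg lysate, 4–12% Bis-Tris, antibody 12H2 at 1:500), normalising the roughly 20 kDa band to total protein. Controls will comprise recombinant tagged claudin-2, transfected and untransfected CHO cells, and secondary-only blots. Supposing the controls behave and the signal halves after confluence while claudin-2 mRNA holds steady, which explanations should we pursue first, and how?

Let's start with what the band is. Claudin-2 is predicted at about 24.5 kDa and we see roughly 20, so could we be measuring something else? Small, hydrophobic membrane proteins often run fast, and claudins commonly appear here. If the band appears in transfected CHO cells, is missing from untransfected cells and secondary-only blots, and matches the T84 band after allowing for any tag, an impostor would have to be a comigrating T84 protein that also changes with confluence. That is unlikely.

Next, we ask what differs between our cultures besides claudin-2 abundance. Mature junctions can resist mild detergent, so extraction losses need not cancel, and total-protein normalisation would not correct them. We would have to lose an extra half of the claudin-2 into the postconfluent pellet. That is implausible with SDS lysis, though worth one pellet blot if our buffer is mild. Our denominator could also shift as cells differentiate, but protein per cell would have to double to explain everything. Checking protein against DNA would cover that.

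So we read this as a real fall in claudin-2, most likely regulated after transcription, and pursue faster degradation first, then reduced translation. We run a cycloheximide chase in both states, normalising each to its own time zero and keeping within the blot's linear range. If turnover explains it all, the half-life should roughly halve after confluence. Because claudins are largely cleared through endocytosis and lysosomes, we then test whether bafilomycin A1 preferentially restores the postconfluent signal, with MG132 as a comparison, and look for claudin-2 in LAMP1-positive vesicles. If half-lives match, we measure synthesis by short pulse labelling and immunoprecipitation, or check whether the mRNA shifts off polysomes, before pursuing microRNAs or RNA-binding proteins.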